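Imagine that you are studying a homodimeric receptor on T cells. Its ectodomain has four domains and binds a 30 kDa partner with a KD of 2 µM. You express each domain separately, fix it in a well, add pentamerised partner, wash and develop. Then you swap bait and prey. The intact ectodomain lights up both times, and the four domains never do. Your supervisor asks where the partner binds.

A well lights up only if a complex forms and lasts through the washes. Cutting up a receptor may break its dimer, and a pentamer tag need not rebuild it. Surface plasmon resonance, or SPR, watches binding without washes, and a crowded chip might let fragments pair again. Neither explanation is proven, but a domain that fails in both plate orientations can bind by SPR with essentially intact affinity.

So the first step matters most. Take all four domains to SPR before you engineer anything. If you save the instrument for hits, you may discard your answer.

Second, capture biotinylated proteins on streptavidin, starting with 150 response units of tag alone and scaling the rest by mass. With a 25 kDa tag, a 40 kDa fragment needs 150 × 40 / 25, or 240 units. Load the intact ectodomain by the same rule.

Third, gel-filter your monomeric partner immediately before injection, because multimers make binding look tighter.

Fourth, inject 0.2 to 20 µM, at 20 microlitres a minute for equilibrium and 100 for kinetics.

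Fifth, subtract the reference and fit the plateaus to R = Rmax × C / (KD + C), where C is partner concentration. Compare KD and dissociation rate with those of the immobilised intact ectodomain.

Sixth, calculate the expected Rmax as captured response times partner mass over fragment mass. Here that is 180 units. A much lower value with a normal KD suggests that only some molecules are active. Retest negatives at higher density, raising the reference to match.

Seventh, make sure duplicates superimpose after regeneration, and repeat with independent preparations.

Specific, saturable binding near the intact affinity identifies the main site. It does not tell you that dimerisation is unnecessary. The evidence here is narrow, and we don't know how often SPR rescues a domain. If yours all stay negative, check folding and oligomeric state, and then turn to adjacent pairs and forced dimers.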